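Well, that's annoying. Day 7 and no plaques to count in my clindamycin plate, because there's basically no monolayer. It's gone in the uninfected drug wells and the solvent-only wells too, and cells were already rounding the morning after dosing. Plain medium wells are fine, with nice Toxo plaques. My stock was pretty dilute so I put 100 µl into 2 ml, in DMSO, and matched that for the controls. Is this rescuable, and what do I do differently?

The DMSO almost certainly killed your monolayer. Adding 100 µl to 2 ml gives nearly 5%, and the dead solvent controls and healthy plain medium wells fit that. The plate can't be rescued and says nothing about clindamycin, though the untreated wells are worth staining to guide your next inoculum.

Make a stronger stock and keep DMSO at or below 0.1%, which is 2 µl in 2 ml, matched across wells. For the same dose, that means roughly 50 times more concentrated. Better still, if you have clindamycin hydrochloride, dissolve it in water at 10 mM, filter sterilise and freeze aliquots. Avoid the phosphate, which is a prodrug. Dilute into medium first, then put that on the cells.

Check your target dose too, as you may need much less of your existing stock. Clindamycin works at low nanomolar concentrations in a plaque assay, so a series from about 1 nM to 1 µM is a sensible start. It causes delayed death, with parasites stalling in the second vacuole, so early growth is expected.

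Repeat on fresh confluent monolayers with about 100 to 200 parasites per well, and leave them undisturbed for seven days. Put uninfected solvent and top-dose wells on a separate plate so you can check for rounding the next morning without disturbing the plaques.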